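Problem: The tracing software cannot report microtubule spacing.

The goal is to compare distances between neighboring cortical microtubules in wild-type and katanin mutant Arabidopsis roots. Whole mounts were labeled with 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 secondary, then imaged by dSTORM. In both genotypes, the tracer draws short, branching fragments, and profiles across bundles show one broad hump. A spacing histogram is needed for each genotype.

Likely cause: There is too much fluorescent secondary. Illumination that reaches past the wall also excites defocused dye, and crowded emitters get fitted as one misplaced point. Smoothing or retuning the tracer cannot recover those positions.

Check: Look for haze and merging spots in the raw frames. Good confocal staining does not exclude this fault.

Remedy: Label fresh roots with the same primary concentration and only 0.04-0.1 µg/mL secondary, bracketed by 0.02 and 0.4 µg/mL. Use whole mounts, because freeze shattering can break the network.

For each condition, calculate σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the point spread function's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. Select the smallest σ that preserves filament continuity in both genotypes.

Before measuring: Confirm that neighbors about 70 nm apart separate, and report merged pairs as unresolved. This remedy has limited support and has not helped every laboratory, so verify it with your antibodies.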